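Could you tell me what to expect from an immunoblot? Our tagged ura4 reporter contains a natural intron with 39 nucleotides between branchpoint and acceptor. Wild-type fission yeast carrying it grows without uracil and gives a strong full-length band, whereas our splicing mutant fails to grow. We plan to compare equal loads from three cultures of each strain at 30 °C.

Reusing a plate reporter for a blot can disappoint, since cells live on less enzyme than a blot reveals. With a weak intron, even wild type may make too little to see, and two empty lanes hide the defect. Your long spacing might suggest such an intron.

However, that failure depends on a faint wild-type signal, and yours is strong. Measured output counts for more than spacing, and you have ample room to see a decrease.

If poor reporter splicing is what stops the mutant growing, expect its full-length band to be much weaker or absent. Use the same construct for plates and blots, and run your three pairs as intended.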